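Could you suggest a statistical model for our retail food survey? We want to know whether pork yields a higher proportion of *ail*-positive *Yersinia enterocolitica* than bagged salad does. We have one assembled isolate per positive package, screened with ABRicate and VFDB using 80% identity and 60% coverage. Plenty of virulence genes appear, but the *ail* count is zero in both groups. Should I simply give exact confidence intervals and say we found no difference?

Exact intervals are the usual treatment for zero counts, but they assume that a carrier would have been detected. Your screen can return zero however many *Y. enterocolitica* isolates have *ail*, probably because its reference is another species' version. A real difference between foods would vanish. I would work in this order.

1. Test an established *ail*-positive *Y. enterocolitica* genome under your exact settings. If it is missed, discard both zeros. This is the decisive check, because other virulence genes and *Y. pseudotuberculosis ail* can be detected even when your target is not.
2. Annotate both groups with Bakta. Align the candidates to a *Y. enterocolitica ail* reference to distinguish them from relatives such as OmpX, using cutoffs that separate known positives and negatives.
3. Revisit any negative isolate with *ystA* or virulence plasmid genes, as these usually accompany *ail*.
4. Calculate the proportions and intervals from the confirmed calls. If the packages are independent, compare the foods with Fisher's exact test.

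Include the database version, thresholds and control outcome with the comparison.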